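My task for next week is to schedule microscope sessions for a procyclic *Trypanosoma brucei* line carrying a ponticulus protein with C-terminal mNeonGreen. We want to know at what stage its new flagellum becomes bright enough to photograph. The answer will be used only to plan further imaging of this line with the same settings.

Most people would simply image dividing cells and note when the signal appears. That would be risky for dating the native protein's arrival, since C-terminal tagging disrupts ponticulus proteins' preference for old flagella. But my schedule concerns this very fusion, so its visible behaviour, including any maturation lag, is exactly what I need.

I'll order dividing cells by new flagellum length, find where the signal reliably clears background, and plan the sessions around that stage using this line alone.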